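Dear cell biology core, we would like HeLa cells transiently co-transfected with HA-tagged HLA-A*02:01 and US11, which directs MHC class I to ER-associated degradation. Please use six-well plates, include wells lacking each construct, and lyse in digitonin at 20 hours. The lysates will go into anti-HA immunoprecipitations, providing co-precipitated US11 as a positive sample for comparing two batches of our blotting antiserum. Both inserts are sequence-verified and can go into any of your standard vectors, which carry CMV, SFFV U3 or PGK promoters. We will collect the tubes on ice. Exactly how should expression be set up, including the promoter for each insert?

The useful product here is US11 bound to HA-tagged heavy chain at the moment of lysis, so the size of that pool determines the design. US11 can dispose of a new heavy chain within minutes. If synthesis is slower than the cell's degradation capacity, very little bait remains, which is the risk with PGK or a more moderate SFFV U3 level of expression.

CMV-driven transient expression in HeLa should supply heavy chain fast enough to exceed that capacity, because dislocation depends on limited host components such as Derlin-1 and TMEM129. Saturation would obscure a measurement of degradation, but it helps you. US11 binds through its luminal domain before dislocation, so a backlog should leave more complex to recover. Weakening US11 expression would spare bait while reducing the very antigen you need, making a modest excess of HLA plasmid the better balance.

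Competition between two CMV promoters should be minor at ordinary DNA doses, and 20 hours allows good expression with little time for toxicity. A proteasome inhibitor adds little when bait is already in surplus. Digitonin generally preserves such membrane complexes. Antibody light chain runs near US11, but the wells lacking each construct will reveal that background, as well as any US11 sticking to the beads.

We will express both inserts from CMV, transfecting HeLa at about 80% confluence with 1.5 µg HA-HLA-A*02:01 and 1 µg US11 plasmid per well. Empty vector will replace the omitted construct in each control. At 20 hours we will lyse in cold 1% digitonin with protease inhibitors and hold the cleared lysates on ice for you. We are fairly confident this will give readily detectable co-precipitated US11.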